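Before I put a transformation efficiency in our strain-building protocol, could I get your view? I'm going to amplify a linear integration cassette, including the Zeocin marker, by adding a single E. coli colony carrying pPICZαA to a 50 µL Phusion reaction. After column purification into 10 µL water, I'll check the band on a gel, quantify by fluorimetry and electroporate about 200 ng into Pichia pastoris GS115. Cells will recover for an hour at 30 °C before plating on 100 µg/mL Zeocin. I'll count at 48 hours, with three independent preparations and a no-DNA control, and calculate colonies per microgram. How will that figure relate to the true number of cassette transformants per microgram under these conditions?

Let's follow what a yeast cell receives. The column retains template plasmid too, but a colony supplies roughly nanograms to tens of nanograms against micrograms of product, so we expect around a percent or less. That plasmid cannot replicate in Pichia, and circles integrate much less readily than linear DNA. Bacterial chromosome carries no Zeocin marker. Our no-DNA control won't test carryover, but the plasmid would need to outperform the cassette roughly tenfold to matter.

After the pulse, our cell reseals and has an hour to start making resistance protein. Some cells will meet Zeocin underprotected and die, but an hour is a normal recovery, and that loss belongs to the conditions we are measuring. Cells that never integrate the cassette soon dilute it out and stall.

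A stable transformant then lags for several hours and doubles roughly every two to three hours. By 48 hours it should form a small colony, although stragglers may be missed.

So, with a clean control plate and a single correct band, our figure should be a fair estimate of cassette transformants per microgram, erring somewhat low. We should recount at 72 to 96 hours and state the counting time. The figure includes both targeted and off-target integrations.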